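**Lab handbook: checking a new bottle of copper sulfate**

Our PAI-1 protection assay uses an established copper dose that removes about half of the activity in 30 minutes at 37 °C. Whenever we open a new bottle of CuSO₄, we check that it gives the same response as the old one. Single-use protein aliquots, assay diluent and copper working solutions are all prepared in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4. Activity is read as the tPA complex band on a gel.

1. Use the normal diluent. Copper inactivation is suppressed when PAI-1 remains in stabilising buffer with 250 mM ammonium sulfate, but every component here contains 100 mM, so no salt adjustment is needed.
2. Incubate protein with old copper, new copper and no copper side by side, matching pH and timing, because both affect activity loss.
3. Add equimolar tPA and divide each background-subtracted complex band by the copper-free band, which corrects for spontaneous latency.
4. Accept the bottle if the fractions agree within normal replicate scatter, since that shows an equivalent challenge.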